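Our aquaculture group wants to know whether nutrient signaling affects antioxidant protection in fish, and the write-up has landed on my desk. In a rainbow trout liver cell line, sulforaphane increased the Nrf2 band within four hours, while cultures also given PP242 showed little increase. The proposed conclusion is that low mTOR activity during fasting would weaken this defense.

A quick write-up would blame fasting for something only a drug has done. In human HEK293T cells, PP242 can block NRF2 induction that persists under starvation, rapamycin and Torin1, probably through another target. Results elsewhere are inconsistent, and trout need their own test. I will measure normalized Nrf2 with sulforaphane minus without under vehicle and all four treatments. The key comparison is Torin1 against PP242 at equal loss of S6K and 4E-BP1 phosphorylation. Agreement would warrant genetic follow-up, whereas a PP242-only block would leave our fasting claim unsupported.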